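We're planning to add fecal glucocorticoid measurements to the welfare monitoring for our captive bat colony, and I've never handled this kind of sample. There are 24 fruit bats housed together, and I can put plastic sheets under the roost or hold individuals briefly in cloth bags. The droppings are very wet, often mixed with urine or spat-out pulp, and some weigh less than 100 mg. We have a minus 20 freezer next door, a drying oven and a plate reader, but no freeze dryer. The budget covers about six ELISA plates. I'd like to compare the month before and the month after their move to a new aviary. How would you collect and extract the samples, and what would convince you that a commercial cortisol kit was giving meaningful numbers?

I'd use plastic sheets, oven drying and methanol extraction. Sheets avoid handling stress and suit a colony-level comparison. Bags are better if you need individual histories, but keep holding brief, because gut transit is fast.

Collect twice weekly at the same hour, leaving clean sheets down for one to two hours. Take distinct droppings, skipping urine-soaked ones and fibrous spat-out pulp, and combine them into about eight pools of three to five droppings. Keep them on ice and freeze promptly at minus 20. Hold the diet constant, since it affects concentrations. Eight weeks gives 128 samples, which fit on four plates in duplicate, leaving two for validation and repeats.

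Dry everything at 50 to 60 °C to constant weight, remove seeds and grind. Shake 50 mg in 1 mL of 80% methanol for 30 minutes, spin at about 2,500 g for 15 minutes and freeze the supernatant. Pool anything under 20 mg dry, as tiny samples give inflated values. Dilute in assay buffer to the kit's solvent limit, or evaporate and reconstitute if the signal is weak.

To trust the kit, I'd want serial dilutions of pooled extract to parallel the standard curve, spike recovery of 80 to 120%, and CVs below 10% within plates and 15% between them. Above all, it must detect a real rise, because feces contain mostly cortisol metabolites that the antibody may miss. Well before your baseline month, sample ahead of a routine catch-up and every two to four hours for a day afterwards, then compare with the same hours on a quiet day. If there is no clear peak, try a vet-supervised ACTH challenge, and change antibodies if that also fails.

Buy one kit to validate first. For the main run, mix before and after samples on every plate alongside the same control extract, and analyze by collection day, since the pools come from the same bats.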